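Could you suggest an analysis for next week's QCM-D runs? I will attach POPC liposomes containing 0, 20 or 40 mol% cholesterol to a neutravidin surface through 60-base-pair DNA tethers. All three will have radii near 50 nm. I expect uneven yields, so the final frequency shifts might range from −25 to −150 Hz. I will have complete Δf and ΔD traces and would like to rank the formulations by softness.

A ranking taken straight from the endpoints could call your poorest binder the softest. With DNA-tethered liposomes, ΔD/|Δf| climbs about 40% whenever |Δf| falls tenfold, so your sixfold spread would open a gap of roughly 30% between identical vesicles. Extending each ratio along a straight line to zero shift also fails, because the plot is curved and each fitting window gives its own intercept.

Here is the plan I would follow.

1. Confirm that the radii match after extrusion, since larger liposomes dissipate more at a given shift.
2. Keep the DNA tether and buffer identical, and use one overtone and one frequency normalization throughout.
3. Zero both channels just before the liposomes begin binding.
4. Pick a shift that all three reach comfortably above noise. For your expected range, take |Δf| = 20 Hz.
5. Interpolate ΔD where each replicate crosses that value, however long it takes to get there, and divide by 20 Hz.

Rank the formulations on those ratios, and report a tie wherever the gap is within replicate scatter.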